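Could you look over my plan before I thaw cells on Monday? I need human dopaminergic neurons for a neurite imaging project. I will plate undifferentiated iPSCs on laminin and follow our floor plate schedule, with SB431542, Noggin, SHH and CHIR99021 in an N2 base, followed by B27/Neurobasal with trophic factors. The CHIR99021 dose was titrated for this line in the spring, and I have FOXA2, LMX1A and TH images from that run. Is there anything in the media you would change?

I would keep your media as they are. CHIR99021 and SMAD inhibitors should be omitted when human glial progenitors are converted directly with Ascl1, Lmx1a and Nurr1 plus REST knockdown. In that setting, the introduced factors drive the change of identity, and B27/Neurobasal without the cocktail gives far more TH-positive cells than the standard conversion medium.

You are starting from undifferentiated iPSCs, which take their instructions from the medium. SMAD inhibition steers them toward a neural fate, SHH makes them ventral, and CHIR99021 sets their position between forebrain and hindbrain. Removing these would undermine the midbrain patterning you need.

1. Thaw on Monday and confirm that the colonies look healthy and undifferentiated.
2. Follow your existing schedule at the titrated CHIR99021 dose.
3. Check the progenitors for FOXA2, LMX1A, OTX2 and EN1 before committing them to maturation.
4. Mature them in B27/Neurobasal with trophic factors as planned.
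5. Count TH-positive cells per well and as a share of neurons, then begin your neurite imaging.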